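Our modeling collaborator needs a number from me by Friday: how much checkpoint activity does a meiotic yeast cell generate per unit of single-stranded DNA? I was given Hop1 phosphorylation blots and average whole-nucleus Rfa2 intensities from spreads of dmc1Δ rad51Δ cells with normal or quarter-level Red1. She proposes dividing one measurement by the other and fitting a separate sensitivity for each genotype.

My denominator is suspect. Low-Red1 spreads more often carry big RPA clumps off the chromatin, and these occur even without resection. Counting them would make that strain's checkpoint look artificially insensitive.

I need the raw images, plus rad50S counterparts to show staining with unresected breaks. Those will set my area and DAPI limits for scoring clumps apart from foci and tracks in every prophase nucleus. Since that correction is not a validated assay, I also need hotspot Southerns for resection and separate break measurements. Until then, I cannot give her a ratio.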